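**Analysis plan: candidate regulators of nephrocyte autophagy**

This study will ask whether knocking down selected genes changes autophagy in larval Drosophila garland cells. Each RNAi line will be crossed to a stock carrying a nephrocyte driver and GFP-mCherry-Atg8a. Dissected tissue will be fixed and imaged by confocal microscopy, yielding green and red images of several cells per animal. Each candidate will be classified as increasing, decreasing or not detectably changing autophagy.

**Outcome and rationale.** The primary outcome will be whole-cell GFP relative to control, with a reduction scored as increased autophagy. Garland cells appear to degrade the reporter so quickly that induction depletes fluorescence without producing large, scorable autophagosomes. Inhibition allows it to build up, so puncta scores could invert the classification. Red-only area and red/green ratios will be excluded because mCherry is inconsistent in these cells.

**Procedure.**

1. All crosses will share a driver, temperature and number of UAS transgenes, since the comparison assumes equal reporter synthesis.
2. Neutral RNAi will provide the baseline, Tor RNAi the induced reference, and Atg5 RNAi the blocked reference. Tsc1 RNAi will add an indirect block.
3. Acquisition settings will be fixed so that the faintest reference exceeds background and the strongest remains unsaturated.
4. Cells will be outlined in a consistent plane, and mean background-subtracted GFP will be recorded without segmenting vesicles.
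5. The three brightest representative cells will be averaged for each animal.
6. Relative GFP will equal that average divided by the mean of the control animals.
7. Genotypes will be compared with the control using animals as replicates, with correction for multiple comparisons. We will provisionally allow five to ten animals each and set the final number from pilot controls.
8. Values reliably below one will suggest more autophagy, and values reliably above one will suggest less.

**Validation.** Support for this readout is limited, particularly for the Atg5 block, and results across laboratories are mixed. Before classifying candidates, the analyst must confirm that GFP falls with Tor RNAi and rises with Atg5 and Tsc1 RNAi.

**Follow-up.** Cell size and protein synthesis also affect intensity. Major hits will therefore be examined by electron microscopy, with Nile Red staining to help exclude lipid droplets. We will also test whether Atg5 co-knockdown restores lost signal and whether plain GFP is unaffected. No degradation rates will be inferred.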